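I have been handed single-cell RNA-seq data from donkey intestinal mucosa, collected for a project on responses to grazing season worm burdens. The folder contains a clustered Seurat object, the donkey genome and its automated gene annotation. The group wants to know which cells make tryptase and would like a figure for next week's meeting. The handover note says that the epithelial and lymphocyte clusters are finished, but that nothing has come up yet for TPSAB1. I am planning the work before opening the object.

Most people would try TPSB2 next, then trawl the unnamed loci, and finally put the gap down to dropout. I can do those searches quickly, but an empty result will settle little. They all overlook a gene that has been given some other gene's perfectly ordinary symbol. That appears to have happened in the horse EquCab3.0 annotation, where tryptase goes by RET. I have no evidence that the donkey annotation shares the error, so RET is only a lead.

I will therefore start from the cells. My first task is to find a cluster in which MS4A2, FCER1A, LTC4S, HPGDS and GATA2 agree, which gives me mast cells independently of the missing marker.

Then I will list that cluster's genes in descending fold change. Tryptase is usually among a mast cell's strongest markers, so if it was counted at all, it should be near the top under some name. I will note everything that looks biologically out of place.

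Most of my care belongs in the next step, which is finding out what those genes encode. I will translate each candidate from the annotation in this folder and align it against human tryptases. I want high homology, something close to 275 residues, and the histidine, aspartate and serine of the active site in matching positions. Mast cells make related proteases too, so tryptase must be the best match. If a gene called RET encodes a kinase of around 1,100 residues, it keeps its name.

For a convincing candidate, I will run `FeaturePlot` and `VlnPlot` under its existing symbol and look for overlap with MS4A2 and FCER1A. The figure will say tryptase, with the annotated symbol in brackets, and I will correct our mapping table before it feeds any orthologue or pathway analysis. I will describe the assignment as indirect and will not choose between TPSAB1 and TPSB2.

If nothing passes, I will tell the group that I could not identify tryptase in this annotation, which leaves its expression an open question.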